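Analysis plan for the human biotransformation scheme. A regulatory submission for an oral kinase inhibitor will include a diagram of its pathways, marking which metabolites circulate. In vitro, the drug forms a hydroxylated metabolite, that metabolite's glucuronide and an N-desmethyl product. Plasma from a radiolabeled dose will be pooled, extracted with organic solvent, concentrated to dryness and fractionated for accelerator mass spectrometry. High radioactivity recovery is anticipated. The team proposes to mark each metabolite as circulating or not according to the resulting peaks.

No metabolite will be marked as non-circulating from the radioprofile alone. An unstable hydroxylated metabolite can be absent from such a profile at about 90% recovery, with its glucuronide still prominent, and yet be detectable in fresh plasma. Recovery accounts for label and does not show that each compound is intact. This drug could behave similarly, with loss during preparation the most plausible route.

Untouched aliquots will be frozen before pooling. The profile will be compared with the in vitro metabolites, and any absence will trigger a check.

For the check, plasma spiked with a microsomal incubate containing the metabolite will be divided between one cold protein precipitation without evaporation and the full procedure. Replicates will be run on the same LC-MS. For both the hydroxylated and the N-desmethyl compounds, we will calculate:

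R = (compound/parent after the full procedure) ÷ (compound/parent after the short one).

If the hydroxylated metabolite's R is clearly below 1 and the N-desmethyl product rises to match, the result points to conversion. N-hydroxymethyl compounds can react this way by losing formaldehyde. The N-desmethyl abundance will then be flagged as a likely overestimate.

If its R is below 1 without that rise, the preparation loses it, perhaps into the unrecovered material. The N-desmethyl abundance will stand.

If its R is near 1 with a clear signal in both preparations, we will keep the procedure and examine storage stability, coelution, and whether fraction selection passed over a small amount.

In every branch, the first search for the compound in subjects will be LC-MS of freshly thawed reserves, using the short preparation provided that it preserves the metabolite.

A detection there will enter the scheme as circulating but unquantified, with any amount awaiting a calibrated assay with stability controls. A compound that remains undetected, survives storage and preparation, and is not beneath another peak will be marked as below the detection limit. Any other absence will be annotated "not detected in processed extracts."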